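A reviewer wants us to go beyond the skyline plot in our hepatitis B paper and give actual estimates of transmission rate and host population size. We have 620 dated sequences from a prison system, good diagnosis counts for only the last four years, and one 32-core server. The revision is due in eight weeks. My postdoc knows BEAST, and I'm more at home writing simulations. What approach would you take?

I'd use approximate Bayesian computation, with you simulating the epidemic and your postdoc running a BEAST cross-check. Simulation handles prison turnover and incomplete counts naturally and uses all your cores, whereas BDSIR on 620 sequences may mix slowly and separates population size from transmission rate poorly. With default priors in BEAST 2.1.3, even converged runs can put size too high and transmission too low. That may not hold for your setup, so test any BDSIR fit on simulated sequences.

Spend the first two weeks splitting by genotype, identifying prison clusters against community sequences, and dating trees. Hepatitis B often has weak temporal signal, so test it and expect to need an external clock prior.

Meanwhile, write a small model with acute and chronic infection, immunity, admissions, releases and imported infections. Fix turnover from prison records and estimate only three or four parameters. Run about 100,000 simulations on 24 cores, timing a pilot first (scoring included), and match your sampling dates. Score trees with a tree-shape kernel, which compares branching patterns and branch lengths, capturing size and transmission better than removal or sampling. Also compare cluster sizes, lineages through time and diagnoses for those four years only, retaining the closest 1% with regression adjustment.

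By week four, check that you can recover known parameters from simulated data. If only the product of transmission rate and population size is recoverable, constrain size from occupancy and immunity data and tell the reviewer why.

On the remaining cores, your postdoc can fit a birth-death skyline to the largest clusters, with sampling set to zero before the first sequence. Given an informed removal rate, that provides transmission rates as a fallback. PhyDyn on fixed trees is better if your simulator proves too slow. Keep the last fortnight for sensitivity checks and writing.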